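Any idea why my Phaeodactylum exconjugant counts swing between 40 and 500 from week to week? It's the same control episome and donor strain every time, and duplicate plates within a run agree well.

The likeliest cause is the condition of the diatoms on mating day. Agreement between duplicates points to something shared by the whole run, provided they are separate matings. If they are two platings of one mating, variable scraping and handling could contribute too.

1. The diatoms may differ in age or density. Lawns started from a stationary flask won't behave like those from a growing one. Subculture on a fixed schedule, spread 2.5 × 10⁷ cells per plate, and harvest after four days at the same point in the light cycle. Count them and use 10⁸ per mating. Keep the lawn medium fixed too, preferably ½×L1 with 5% LB if bacteria are few. Cells from plain ½×L1 give about half as many colonies, so switching between the two could explain part of the swing.

2. The donor may be harvested at different stages. Start from a fresh colony with selection for both plasmids, collect at OD600 0.8 to 1.0, and drain off the antibiotic medium thoroughly. Resuspend gently and have the diatoms ready so that the pellet doesn't wait.

3. The mating plates may vary in moisture. A wet surface reduces cell contact, so fix the pour volume, plate age and drying time. Keep them unstacked for the 90 minutes at 30°C so that they warm evenly.

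4. Recovery or selection may be drifting. Longer recovery lets exconjugants divide and inflates the count, while phleomycin and zeocin are sensitive to light, salt and pH. Hold recovery at 48 hours, store plates cold and dark, and count on the same day after plating.

The quickest check is to line up your best and worst runs against starter age, lawn harvest, donor OD and plate batch. If nothing stands out, cross two independently grown diatom cultures with two donor cultures on one day, in duplicate, on one batch of plates. See which partner the counts follow. If they follow neither, compare plate batches by splitting one mixture between them.

Some variation will remain, and I wouldn't chase twofold. Keep the control episome in every run and report other constructs relative to it.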